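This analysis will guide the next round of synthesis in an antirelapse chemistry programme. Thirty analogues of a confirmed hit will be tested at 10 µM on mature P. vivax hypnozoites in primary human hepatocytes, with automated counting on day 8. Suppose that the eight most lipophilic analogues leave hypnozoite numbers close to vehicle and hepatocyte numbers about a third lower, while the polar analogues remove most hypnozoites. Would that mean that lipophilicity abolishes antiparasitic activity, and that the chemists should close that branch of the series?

That result would leave the activity of the eight analogues unresolved. In this assay, hypnozoite counts often fall as the dose rises and then return upward at doses that reduce host nuclei. A potent analogue that is toxic at 10 µM can thus give the same count as an inactive one. A structure–activity model built on those counts could mistake a trend in toxicity for a loss of potency.

We will settle each compound's activity before drawing conclusions about the series.

1. Host nuclei will be expressed relative to vehicle wells on the same plate. Every analogue with a loss of about 20% or more will be withheld from the model and retested. This includes any polar analogue that looks excellent, because toxicity can also depress parasite counts.
2. The retest will use twelve concentrations in duplicate, descending threefold from 50 µM. We will estimate the concentration at which each analogue removes 20% of nuclei.
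3. Points showing both toxicity and rebound will be plotted with open symbols and left out of the sigmoid fit.
4. An analogue will count as active if it gives reproducible inhibition, even partial, at doses without nuclei loss. We will not credit inhibition that appears only alongside host damage, since even a 15–20% loss can create a false hit.
5. Maduramicin will be titrated into its toxic range as an assay check, with uninfected wells at the top doses. A rebound that starts with nuclei loss will show that toxic wells cannot serve as negatives here, and parasite calls in uninfected wells will point to an imaging artefact.
6. Potency and host toxicity will enter the model as separate properties.

The retest may rescue few of the eight. If they inhibit at doses that spare the hepatocytes, the chemists will keep the branch and work on its selectivity. If they show no activity at those doses, we will close it.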